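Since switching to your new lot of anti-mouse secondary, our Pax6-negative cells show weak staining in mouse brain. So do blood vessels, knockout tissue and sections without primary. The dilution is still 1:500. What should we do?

The new secondary is most likely detecting endogenous mouse IgG. Staining without primary and in knockout tissue shows that the signal is not Pax6, and the vessels point to residual blood. Lots can differ enough for this to appear at the same dilution.

Run adjacent sections without primary, comparing the new lot, the old lot if any remains, and no secondary, all at identical imaging settings.

- If vessels dominate with the new lot, block with unconjugated anti-mouse Fab fragments at about 20 to 40 µg/mL for an hour, then wash before adding primary. A mouse-on-mouse kit also works, but ordinary serum blocking will not fix this.
- If the background is diffuse, the lot may also be stronger or stickier. Spin it down, try 1:1,000 and 1:2,000, and lengthen the washes. Include a Pax6-stained positive section to check that nuclei stay bright.
- If signal persists without secondary, check autofluorescence, or endogenous peroxidase if you use DAB.

Should background remain, send us both lot numbers and the control images so we can look into a replacement. A secondary specific to your primary's IgG subclass often helps, and a rabbit anti-Pax6 avoids the problem altogether.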